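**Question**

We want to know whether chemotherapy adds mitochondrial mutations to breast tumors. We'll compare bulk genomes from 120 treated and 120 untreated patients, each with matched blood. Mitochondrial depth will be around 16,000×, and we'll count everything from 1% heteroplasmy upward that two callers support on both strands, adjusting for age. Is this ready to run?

**Best answer**

Consider that every detection goes into your total, although you don't know how often an empty site produces one. When nearly all sites are empty, infrequent mistakes add up to a large share of the detections. Ecologists who accept every dropping or call as proof of a resident animal overestimate occupied plots in this way.

You are surveying about 16,500 positions per patient. False calls would raise both groups' burdens, diluting a real fold change, or mimicking one if errors differ between the groups.

Systematic artifacts can survive at 1–5% even with your depth, matched blood, paired callers and strand rule. Their cause is unsettled, but they appear as too many T>G changes. Make your primary count above 5% in tumor and below 1% in blood. Within each treatment group, compare that set's spectrum with the 1–2%, 2–3% and 3–5% bins. Treat a pile-up near 1% as possible overcounting, and admit lower bins only if their substitutions and strand bias match the primary set.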